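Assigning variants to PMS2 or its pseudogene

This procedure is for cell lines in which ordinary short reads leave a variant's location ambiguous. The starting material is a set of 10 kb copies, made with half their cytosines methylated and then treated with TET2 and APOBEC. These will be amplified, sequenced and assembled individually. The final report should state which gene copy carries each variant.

1. Put 5-methyl-dCTP in the amplification too, starting at 100 µM with 100 µM dCTP and 200 µM of each other dNTP. Assignment needs full-length molecules, which ordinary nucleotides may fail to amplify after this treatment. Methylcytosine pairs normally, preserving each copy's marks.
2. Use a long-range enzyme that accepts it and reads uracil, because deamination leaves uracil in the template.
3. Compare against a standard-dNTP reaction on a gel, because the benefit is unquantified and the ratio provisional.
4. Sequence only full-length product, since fragments may separate variants from gene-specific flanks.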